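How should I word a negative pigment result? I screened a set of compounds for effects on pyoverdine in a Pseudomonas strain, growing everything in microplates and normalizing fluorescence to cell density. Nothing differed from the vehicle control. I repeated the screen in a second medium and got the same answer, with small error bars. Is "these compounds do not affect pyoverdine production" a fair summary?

Every one of your cultures grew in a well. Wells can be oxygen-limited despite shaking, and if that already restrains pyoverdine in the controls, an inhibitor may look inert in any medium. A compound that seems inactive there can cut production in flasks by a quarter, or even by well over half. The evidence is narrow, so check your own strain.

Fill Erlenmeyer flasks to a tenth of their capacity with one of your media and shake at roughly 180 rpm. Include every compound if you can, each at the highest screened dose that permits normal growth, because a flat screen offers no shortlist. Set up plates with the same inoculum, medium, solvent, and temperature. Each vessel type needs its own vehicle controls and three or more biological replicates.

Sample at equivalent growth phases, subtract compound-only blanks from supernatant fluorescence, and divide by density. Then compare treated-to-control ratios, with confidence intervals, between vessels, and compare the controls too. Report both outcomes. Until then, end your sentence with "in microplate cultures."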